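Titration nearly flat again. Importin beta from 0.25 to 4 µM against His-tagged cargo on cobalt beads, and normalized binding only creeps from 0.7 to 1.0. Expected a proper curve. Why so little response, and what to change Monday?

Most likely you're already near saturation at 0.25 µM. Importin beta binds many direct cargoes with affinities in the low to tens of nanomolar, so you would only be seeing the top of the curve. Taken at face value, 70% binding at 0.25 µM suggests an apparent Kd around 0.1 µM, and it could be much tighter if the beads are depleting the importin.

If you normalized to recovered cargo, first plot the two bands separately from your existing gels. Bound importin may help cargo stay on cobalt through imidazole washes. If both bands rise with dose, dividing has flattened your curve, so replot importin alone before changing the range.

Otherwise, on Monday, titrate downward in threefold steps from 2 µM to about 1 nM, plus a zero. Cut the cargo too, or the curve will just count binding sites. Aim for 5 to 10 nM in 500 µL with about 5 µL of beads, ideally magnetic. Include 0.05% Tween-20 and 0.1 mg/mL BSA to limit losses, incubate for two hours and wash quickly and consistently. You'll be recovering nanograms, so plan on a fluorescent blot or SYPRO Ruby.

The next possibility is that your detection is saturated, which flattens any curve. You can check before setting up by running twofold dilutions of leftover 4 µM eluate. If the signal doesn't halve at each step, load less or shorten the exposure.

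Background could also contribute, particularly to the upward creep, because importin beta can stick to resin. Run beads without cargo at each concentration, subtract that signal and compare at fixed cargo input. Normalize to the cargo band only if it matches the zero-importin lane apart from scatter. Use 10 to 15 mM imidazole and 150 mM NaCl, and make sure the importin has no His tag left on it. A useful specificity check is excess RanQ69L loaded with GTP, also without a His tag, which should release most genuine cargoes.

Plot against log concentration and fit with the quadratic binding equation, which allows for depletion. Call the result an apparent Kd, since washing disturbs equilibrium, and treat the curve as only semiquantitative if cargo recovery changes with dose. If the midpoint drops when you halve the cargo, you're still titrating sites, so report an upper limit or move to biolayer interferometry or fluorescence anisotropy.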